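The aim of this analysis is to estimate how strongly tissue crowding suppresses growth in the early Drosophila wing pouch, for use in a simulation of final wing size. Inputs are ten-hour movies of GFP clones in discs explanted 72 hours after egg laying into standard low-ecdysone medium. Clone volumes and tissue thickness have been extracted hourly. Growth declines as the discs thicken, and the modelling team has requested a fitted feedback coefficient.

Regressing growth on thickness is the conventional route, but it would count any culture-induced slowdown as feedback. Extracellular adenosine can inhibit proliferation, and removing it reportedly helps young explants, though the evidence is qualitative. Before fitting, we will therefore culture sibling discs from dissection with 8.3 ng/ml adenosine deaminase or vehicle, comparing late mitoses and hourly changes in log volume. If the enzyme sustains growth, the coefficient will be fitted to new, supplemented movies. Otherwise, we will examine light damage, oxygen, mounting pressure and insulin signalling before interpreting the decline.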